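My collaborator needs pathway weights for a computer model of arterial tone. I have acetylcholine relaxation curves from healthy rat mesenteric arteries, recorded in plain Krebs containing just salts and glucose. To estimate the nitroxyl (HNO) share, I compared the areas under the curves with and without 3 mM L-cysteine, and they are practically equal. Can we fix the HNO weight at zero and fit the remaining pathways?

Leave that weight undetermined, or the fit may assign real HNO relaxation to other pathways. In unchelated Krebs, these arteries can show no cysteine inhibition even with a known HNO donor and a brief incubation. Adding EDTA recovers it. Send your collaborator the buffer recipe and mark the data inconclusive.

Collect new curves with about 26 µM EDTA throughout. Test acetylcholine and Angeli's salt in parallel, each with and without 3 mM cysteine applied five minutes earlier. Support for EDTA comes from one donor in this tissue, so that control is essential. Repeat it for every group you model, since diseased arteries can respond when healthy ones do not.

Fit both potency and maximum, as a fall in either is inhibition. Compute ΔpEC50 as control minus cysteine, with fold shift 10^ΔpEC50, and supply confidence intervals for both changes.

If both responses are inhibited, retain a provisional HNO term, since inhibition is not proof. If only Angeli's salt is inhibited, omitting extracellular HNO is defensible. If neither is, the failed assay provides no weight.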